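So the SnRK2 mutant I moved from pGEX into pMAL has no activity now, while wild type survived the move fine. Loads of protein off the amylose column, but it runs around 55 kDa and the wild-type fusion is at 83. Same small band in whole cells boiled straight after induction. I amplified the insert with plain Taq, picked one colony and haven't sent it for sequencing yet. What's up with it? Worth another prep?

Don't do another prep from that clone. It most likely has a premature stop, from a Taq substitution or a frameshift. MBP contributes about 43 kDa, so a 55 kDa fusion contains only about 110 residues of SnRK2, far short of a working kinase domain. It still binds amylose because MBP is at the N terminus. Seeing the same band in boiled cells rules out damage during purification. Cleavage inside the cells is possible, but less likely.

- Send the plasmid for whole-plasmid sequencing today, along with the pGEX parent. Look about a third of the way into the insert, and check the junctions and your intended mutation.
- Meanwhile, pick three or four more colonies, induce small cultures and run whole cells beside wild type. Sequence any that give 83 kDa, since Taq can also leave missense changes.
- If none is clean, reclone with Q5 or Phusion, or introduce your mutation directly into the working wild-type pMAL plasmid, which gives you a perfectly matched pair.

If the sequence is correct after all, the mutant is probably folding poorly and being clipped. Induce with 0.1 mM IPTG overnight at 16 to 18 °C, and check for the full-length band before running a column. Failing that, go back to pGEX for both proteins.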